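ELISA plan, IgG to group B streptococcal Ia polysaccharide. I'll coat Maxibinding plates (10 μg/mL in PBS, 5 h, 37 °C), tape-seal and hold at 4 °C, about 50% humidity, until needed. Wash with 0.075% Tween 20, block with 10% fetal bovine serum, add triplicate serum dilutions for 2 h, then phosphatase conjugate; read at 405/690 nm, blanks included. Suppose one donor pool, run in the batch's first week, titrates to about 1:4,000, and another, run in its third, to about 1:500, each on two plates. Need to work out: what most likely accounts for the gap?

The gap is eightfold, or three doubling dilutions, whereas ordinary titration variation is roughly one. Both the donor pool and the age of the plates changed, so the question is which can more readily supply that factor.

Loss of coating during storage is the main alternative to a real difference. Assuming 100 μL per well, each receives 1 μg of polysaccharide, while the surface probably holds only nanograms to tens of nanograms. Supply is therefore in large excess even with inefficient adsorption. Near the endpoint, signal is roughly proportional to antibody concentration, so an eightfold fall in titre would require losing nearly 90% of the assay's response in about two additional weeks. A long polymer attached at many points desorbs slowly in the cold, and loosely held material would be washed off early and late plates alike. The chemically vulnerable part of Ia polysaccharide is its terminal sialic acid, but appreciable hydrolysis needs acid or heat and should be minimal at neutral pH and 4 °C. The tape seal limits evaporation, making the outside humidity largely irrelevant. Some drift is possible, but a loss of that size is unlikely.

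Differences in conjugate activity or development time between runs could also move the endpoint. With a consistent protocol, these would amount to roughly twofold or less. By comparison, natural anti-Ia IgG varies among people over a hundredfold or more, from well below 1 μg/mL to tens of μg/mL. Pooling narrows this spread, but one or two strongly positive donors can still dominate a pool.

The likeliest explanation is a real difference between the pools, with the first containing roughly eight times as much anti-Ia IgG binding activity as the second. Plate age probably contributes little. Titrating both pools on one plate would refine the ratio if a precise figure is needed.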